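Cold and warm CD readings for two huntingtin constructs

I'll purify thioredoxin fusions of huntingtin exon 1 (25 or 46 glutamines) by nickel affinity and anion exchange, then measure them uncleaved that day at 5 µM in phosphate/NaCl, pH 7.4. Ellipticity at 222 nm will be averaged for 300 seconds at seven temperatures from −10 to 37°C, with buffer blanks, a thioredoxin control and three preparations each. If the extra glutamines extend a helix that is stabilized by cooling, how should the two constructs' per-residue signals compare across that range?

The fusions are measured uncleaved, fresh and at only 5 µM, which matters because polyglutamine can self-associate, especially at 46 repeats. To distort the comparison, a substantial fraction of the protein would have to assemble during the measurements. Thioredoxin strongly suppresses exon 1 aggregation, which is why cleavage is commonly used to start it. At this concentration and within a day, association is unlikely to contribute much, so the signals can reasonably be read as the folding of individual molecules.

If the extra glutamines extend a helix that cooling stabilizes, both constructs should become more negative at 222 nm as the temperature falls, with the 46-glutamine construct showing the more negative per-residue signal and the larger change. The curves should be closest at 37°C and furthest apart at −10°C. Expect gradual slopes, since short, marginally stable helices melt over a broad range.

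Normalizing per residue already accounts for the difference in length. Adding 21 disordered residues would dilute the average helical signal, whereas adding largely helical ones strengthens it. As a rough illustration, ten more helical residues in a fusion of about 250 contribute around −1,400 deg cm² dmol⁻¹, partly offset by that dilution.

The thioredoxin control should stay comparatively flat. Subtracting its contribution on a molar basis and renormalizing to the huntingtin residues will make the widening gap in the cold clearer.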